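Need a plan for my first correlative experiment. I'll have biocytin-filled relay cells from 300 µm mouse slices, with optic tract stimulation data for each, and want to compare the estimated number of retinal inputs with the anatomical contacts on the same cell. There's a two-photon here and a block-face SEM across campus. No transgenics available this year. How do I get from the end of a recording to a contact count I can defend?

I would make the fill electron dense with DAB, reconstruct it by block-face SEM, and identify putative retinal boutons by their pale mitochondria and round vesicles.

Fill one cell per slice with about 0.3% biocytin plus 50 µM Alexa 594, withdraw gently, and take a quick two-photon stack. Fix immediately in 4% paraformaldehyde with 0.5 to 1% glutaraldehyde overnight. Resection at 60 to 80 µm, cryoprotect in sucrose, freeze-thaw, and develop with avidin-biotin peroxidase and light DAB. Avoid Triton, which destroys membranes.

Photograph the cell and nearby vessels before heavy-metal staining turns everything black. Flat-embed, relocate using those vessels (ideally with micro-CT), and image at about 8 to 10 nm pixels with 50 nm cuts. Rehearse on spare cells first. If DAB obscures the synapses, use two-photon branding marks to locate an unreacted cell instead.

Count contacts showing a cleft and clustered vesicles in consecutive sections, blind to physiology, with a second scorer checking a subset. Report the fraction of the arbor recovered.

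Interneuron dendritic terminals (F2 boutons) can inflate the count because they are similar in size and can have pale mitochondria. Follow each candidate, exclude any that receive a synapse or arise from a dendrite, and give counts with and without unresolved cases. The resemblance may not hold in your tissue, so record how many you exclude.

Crucially, stimulation estimates axons, and one axon can supply many boutons. Report synapses, boutons and traced axon segments separately. Segments may join outside your volume, while axons severed during slicing escape stimulation, so expect anatomy to give the higher number.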